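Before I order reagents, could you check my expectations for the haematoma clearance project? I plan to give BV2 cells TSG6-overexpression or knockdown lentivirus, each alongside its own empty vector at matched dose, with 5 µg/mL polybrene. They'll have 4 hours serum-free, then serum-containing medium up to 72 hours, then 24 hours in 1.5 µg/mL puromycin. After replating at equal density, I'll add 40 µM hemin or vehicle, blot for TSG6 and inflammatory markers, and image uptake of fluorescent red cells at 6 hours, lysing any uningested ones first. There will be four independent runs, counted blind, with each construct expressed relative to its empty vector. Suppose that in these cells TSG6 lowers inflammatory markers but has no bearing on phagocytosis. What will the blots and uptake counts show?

Lentivirus integrates its cassette, and puromycin enriches for the cells expressing it, so you should have populations with sustained higher or lower TSG6. Each empty-vector population goes through the same particles, polybrene, serum withdrawal and selection.

Microglia do sense viruses, so could infection itself activate them and shift TSG6? It could somewhat, but to distort your comparison it would have to differ between a construct and its control. You've matched the doses and are normalising each to its own vector, so that shift is shared. Hemin also goes on at least four days after infection, by which time the acute response should have largely subsided. The differences should therefore reflect the insert.

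On the blots, I'd expect a stronger TSG6 band with overexpression and a weaker one with knockdown. Hemin should raise inflammatory markers over vehicle in the empty-vector cells. Overexpression will blunt that rise, giving ratios below 1, and knockdown will enhance it, giving ratios above 1. Differences in vehicle wells may be small, since the markers start low.

For uptake, equal plating keeps cell numbers comparable, and lysis means you're counting internalised red cells. If TSG6 has no bearing on phagocytosis, both constructs will give ratios around 1, within run-to-run scatter, with either hemin or vehicle. Any effect of hemin on uptake will appear in construct and control alike. You'll see inflammation move opposite to TSG6 while uptake stays level.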